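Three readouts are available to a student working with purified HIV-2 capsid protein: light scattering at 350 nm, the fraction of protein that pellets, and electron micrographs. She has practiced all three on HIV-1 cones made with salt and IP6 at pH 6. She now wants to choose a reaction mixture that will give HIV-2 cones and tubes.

Scattering and pelleting require large particles, which form only when the solution favors contacts between subunits. For HIV-2, that depends on the anion: NaCl yields nothing even at 3 M with IP6, while 1 M glutamate acts within minutes. Neither signal identifies shape, however, and the low pH behind her HIV-1 cones steers HIV-2 toward spheres. It follows that she should incubate 200 µM protein with 1 M potassium glutamate and 1 mM IP6 at pH 7.0 and 37 °C, then judge shape from micrographs. Because outcomes elsewhere are mixed, she should test chloride alongside.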